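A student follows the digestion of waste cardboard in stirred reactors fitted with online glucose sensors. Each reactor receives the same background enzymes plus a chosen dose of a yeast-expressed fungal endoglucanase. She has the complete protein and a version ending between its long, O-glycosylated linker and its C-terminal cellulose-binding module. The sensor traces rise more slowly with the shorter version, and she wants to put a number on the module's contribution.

**Which construct must she add first?** She should express the catalytic domain alone in that yeast, ending several residues beyond its final helix, because tighter cuts risk instability.

**Why are two proteins insufficient?** A dangling glycosylated linker can impair digestion, and the missing module would get the blame. Findings differ among laboratories, so she must test hers.

**What should she calculate?** She should find the molar doses giving identical glucose readings at one time. Dividing bare-domain dose by complete-protein dose gives the net benefit of module plus linker. Dividing linker-bearing dose by bare-domain dose reveals any penalty.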